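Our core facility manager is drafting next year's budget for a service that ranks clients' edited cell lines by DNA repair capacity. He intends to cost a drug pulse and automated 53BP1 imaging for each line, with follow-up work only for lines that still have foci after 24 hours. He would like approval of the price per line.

Most people would economise by following up only persistent foci, but that can miss the worst line. Quiescent TDP1 H263A cells look nearly recovered from camptothecin by foci, yet fare worse than blocked H493R cells in neutral comets at twice the exposure concentration. Should that reflect poorly signalled breaks, some clients' mutants might also slip through imaging. Reprice the service to include both assays for every line and control, under one treatment, at baseline, washout and 24 hours. Approve that price, with reports ranked by comet whenever tails linger after foci clear.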